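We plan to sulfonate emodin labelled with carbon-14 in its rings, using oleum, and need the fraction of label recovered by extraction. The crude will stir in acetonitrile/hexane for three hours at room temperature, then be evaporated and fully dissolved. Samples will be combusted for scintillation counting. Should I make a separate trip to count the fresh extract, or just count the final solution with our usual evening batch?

Emodin's colour might dim the scintillation signal, but combustion destroys the pigment. Your plan does also leave a reactive mixture standing, which lets early species turn into later ones before anyone measures them. Here, di- and trisulfonated emodin lose all their extra groups during those three hours, presumably by hydrolysis, leaving one monosulfonic acid.

To bias a result, though, that change must affect the quantity measured. Your label is in the carbon skeleton, which desulfonation leaves intact, and you keep the entire crude. A molecule gives the same count with one sulfonic acid group as with three.

Take the evening option. Let the mixture converge, count a measured portion of the final solution, scale to its full volume, and divide by the starting activity.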